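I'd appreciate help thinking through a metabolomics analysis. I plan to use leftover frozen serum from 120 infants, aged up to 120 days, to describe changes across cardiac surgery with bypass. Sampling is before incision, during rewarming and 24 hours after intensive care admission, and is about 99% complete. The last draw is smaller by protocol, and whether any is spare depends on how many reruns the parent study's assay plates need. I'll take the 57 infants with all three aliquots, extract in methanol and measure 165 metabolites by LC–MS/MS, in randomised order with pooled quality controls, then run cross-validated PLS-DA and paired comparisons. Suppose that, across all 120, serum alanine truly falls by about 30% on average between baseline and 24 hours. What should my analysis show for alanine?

Alanine should show a clear fall of about 30% from baseline to 24 hours, a log2 fold change near −0.5. The paired comparison should comfortably survive correction for 165 metabolites. Alanine should also help separate those time points in the PLS-DA, although its rank will depend on how much other metabolites change.

Using only 57 of 120 infants raises the question of whether they are representative. For bias to arise, having spare serum would need to be related to the alanine response, as it might be if sicker infants missed draws. Here, sampling is almost complete, the last draw is smaller for everyone, and leftovers depend on plate reruns, which have essentially nothing to do with an infant's metabolism. Your subset is therefore close to a random sample, which costs only some precision.

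As a rough estimate, if individual natural-log changes have a standard deviation of 0.4, the 95% confidence interval would span a fall of about 22% to 37%. Randomised run order keeps instrument drift from masquerading as that change.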